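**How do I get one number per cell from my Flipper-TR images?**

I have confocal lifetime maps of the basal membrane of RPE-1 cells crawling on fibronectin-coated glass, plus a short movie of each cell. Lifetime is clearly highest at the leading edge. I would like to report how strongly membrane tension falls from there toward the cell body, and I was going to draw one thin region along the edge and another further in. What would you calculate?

**Best answer**

Fit a slope behind the leading edge, leaving out the outermost 2–3 µm. On glass, the outer 1–2 µm reads high even where nothing protrudes. The likely reason is that the optical section there includes unadhered membrane, which reads about 0.25 ns above adhered membrane. The gradient you want totals only about 0.2 ns, so your thin edge region could roughly double it.

1. Use the movies to mark protruding front and retracting rear sectors.
2. Average lifetime in 0.5 µm bins of distance d from the nearest edge.
3. Refine the cutoff by finding where the pooled rear profile flattens, and apply it at the front too.
4. Fit τ(d) = a − G·d for each cell from that cutoff to 10–12 µm, stopping earlier if the pooled front profile levels off. Keep one window throughout.

Report G, expecting roughly 0.01–0.02 ns/µm in persistent movers. These windows have not been benchmarked, so check that the rear slope is near zero and that moving the cutoff 1 µm inward barely changes G.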